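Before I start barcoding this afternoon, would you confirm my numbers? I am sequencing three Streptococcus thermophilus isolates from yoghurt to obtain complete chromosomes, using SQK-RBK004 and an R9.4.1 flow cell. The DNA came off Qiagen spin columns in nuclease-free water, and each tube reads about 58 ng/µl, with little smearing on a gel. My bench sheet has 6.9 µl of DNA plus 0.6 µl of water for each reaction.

That much extract would be a concern in Qiagen EZ1 elution buffer, which reportedly inhibits rapid library preparation above 2 µl. Your DNA is in water, so that restriction does not apply, and the full 7.5 µl is available.

Keep your usual calculation. Dividing 400 ng by 58 ng/µl gives 6.9 µl, and another 0.6 µl of water completes the volume. You have no reason to reduce the input or add a buffer exchange. Set up all three reactions as written and continue with the standard protocol.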